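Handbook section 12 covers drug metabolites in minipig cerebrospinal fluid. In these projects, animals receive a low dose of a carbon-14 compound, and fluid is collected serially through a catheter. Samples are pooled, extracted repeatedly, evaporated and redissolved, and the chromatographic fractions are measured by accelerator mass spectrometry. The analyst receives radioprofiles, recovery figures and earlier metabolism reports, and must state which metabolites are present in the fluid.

The customary practice is to confirm high recovery and call any metabolite without a peak absent. This overlooks metabolites that change into other expected compounds during preparation while keeping their label. N-hydroxymethyl metabolites deserve particular suspicion because they can release formaldehyde and become N-desmethyl products.

1. Freeze separate portions of each sample before pooling, because a processed extract cannot show what was there originally.

2. Compile candidates and their likely degradation products from all in vitro and in vivo work, so that the search is targeted. Treat a glucuronide lacking its hydroxylated precursor as a clue only.

3. Always examine the reserved portions before issuing a metabolite list. This is the essential step, since it bypasses the handling that could erase a compound. Cover the profiled times, use a single cold precipitation with no evaporation, and acquire high-resolution LC-MS data without delay, alongside the full extract. Screen every candidate, including those 15.995 Da heavier and 14.016 Da lighter than parent. Require retention and fragment evidence, because isomers share a mass.

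4. Normalize metabolite signals to parent so that the two preparations can be compared. Loss confined to the long route indicates an artifact. Fortify blank fluid with standard or incubate and follow both routes to test what it becomes.

5. If validated assays are available, compute assay AUC/radioprofile AUC over one interval for parent and for the suspected product. A markedly lower product value suggests overcounting. Equal values can conceal minor conversion or conversion in both methods.

6. Record compounds seen only after minimal handling as present but unquantified, and their products as possible totals of both. Unequal LC-MS responses mean that amounts require calibration under stable conditions. Use "not detected in processed extracts" before step 3, and "below the detection limit" for missing compounds shown to survive storage and workup.

This precaution derives from plasma work on only one drug, so use step 4 to establish whether it affects your compound in this fluid.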